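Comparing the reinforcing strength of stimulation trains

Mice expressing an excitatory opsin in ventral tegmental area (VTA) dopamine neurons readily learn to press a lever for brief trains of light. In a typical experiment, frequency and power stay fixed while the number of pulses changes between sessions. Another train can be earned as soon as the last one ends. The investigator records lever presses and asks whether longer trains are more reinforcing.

Make the lever ineffective for about 1 s after each train ends. With continuous access, even modest trains can drive mice as fast as they can press, so 4, 8 and 16 pulses at 25 Hz may look equal. Each train seems to invigorate pressing only briefly, and a gap reveals which ones sustain responding.

After rates stabilize, remove training cues. Test one train length per session in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s, logging unrewarded presses during trains and lockouts separately. Square-root transform presses from each block's last five minutes and test the within-subject interaction of length and lockout.

Pilot first, because evidence is limited and laboratories differ. Waits of 3 s can suppress mice at every train length, whereas gradually trained rats can tolerate 20 s. Lengthen the wait if all trains stay near baseline, and shorten it if all collapse.

Also pilot 5–10 presses per reward. Such ratios can separate frequencies in rats, but may not separate durations, and higher demands can abolish responding in mice.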